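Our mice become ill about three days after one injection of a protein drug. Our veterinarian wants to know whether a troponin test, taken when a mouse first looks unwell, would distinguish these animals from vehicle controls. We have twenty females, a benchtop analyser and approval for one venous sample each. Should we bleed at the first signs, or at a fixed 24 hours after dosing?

A lone sample days after a trigger can miss a response that has already passed. That misleads when the reading is used to infer what happened earlier. Troponin can be high in healthy-looking mice and normal in sick ones whose hearts remain damaged. Labs disagree about that decline, so anyone asking whether injury occurred should check at about 24 and 48 hours.

Your veterinarian, though, is asking what the test shows at first illness. If troponin has risen and fallen by then, the test fails to distinguish the groups, and that is the correct answer. No value at 24 hours could change it.

Bleed each treated mouse at its first signs, bleed a control identically at the same time, and report how well the values separate.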